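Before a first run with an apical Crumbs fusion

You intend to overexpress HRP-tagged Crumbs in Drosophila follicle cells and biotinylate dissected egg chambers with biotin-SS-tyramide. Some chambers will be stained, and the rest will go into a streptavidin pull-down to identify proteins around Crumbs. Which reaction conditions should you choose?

Avoid the routine 500 µM for one minute. With apical baits in this tissue, it chiefly marks the distant basement membrane, so matrix proteins could pass for neighbours even when negative controls look clean.

Load with 10 µM substrate for 30 minutes, then apply 1 mM hydrogen peroxide for 60 seconds. Alternatively, retain 500 µM but quench after 15 seconds. Either shifts the signal to the apical side.

Inspect bait and biotin together in unsaturated, full-thickness images, retitrating for any new bait or preparation. Proceed when most biotin overlies Crumbs.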